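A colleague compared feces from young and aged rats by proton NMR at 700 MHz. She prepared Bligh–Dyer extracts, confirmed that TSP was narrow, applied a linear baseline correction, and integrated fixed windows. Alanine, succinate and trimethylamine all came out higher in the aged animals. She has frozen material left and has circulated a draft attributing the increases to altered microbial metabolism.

The draft first needs to show that the extra area belongs to those metabolites. Bligh–Dyer extracts can carry a broad, variable hump at 1–5 ppm, which survives linear correction and can coexist with narrow TSP. If it supplies a fifth of an integral, the concentration reads 25% high.

She should superimpose equally scaled spectra and test whether the valleys between peaks sit higher in aged rats. Flat, matching baselines would support her analysis.

If they diverge, the best remedy is to remeasure every animal using ultrafiltered fecal water. She should rinse 3 kDa filters ten times and spin samples at 14,000 × g for 30 minutes at 4 °C.

Alternatively, she can filter a few aliquots per age group and use them to tune a local-minimum subtraction, beginning at ±175 Hz. She should use one width throughout, rezero on the empty first sixteenth of each spectrum, and exclude water before integrating again. An age effect is credible if it persists at neighboring widths and appears in the filtrates.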